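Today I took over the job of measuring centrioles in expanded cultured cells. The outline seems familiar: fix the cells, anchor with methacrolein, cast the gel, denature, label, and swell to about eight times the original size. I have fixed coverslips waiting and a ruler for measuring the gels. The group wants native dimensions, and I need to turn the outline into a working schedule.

A rushed answer could make these centrioles about 40% too small. I would get there by allowing a few hours for anchoring, as I might with another reagent, and then dividing by the gel factor. Prolonged methacrolein exposure keeps dense structures from expanding fully, probably through overfixation, and my ruler would reveal nothing wrong.

My schedule therefore gives anchoring its own step of 7–10 minutes, using 0.1% (v/v) at 37 °C. I need PBS ready for two or three immediate washes of five minutes each. Drifting to 20 minutes would lose around 15% in width, and stopping after only a few would also leave the rings undersized.

To verify the scale, I will average about 20 end-on rings at matching positions and divide by a native diameter established independently with that marker. If this differs from the gel factor, I will test 3, 7, 10, and 20 minutes first and denaturation second, aiming for agreement even if another condition gives bigger rings. The evidence for the timing is thin and comes from centrioles, so a new target or fixative means recalibrating.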